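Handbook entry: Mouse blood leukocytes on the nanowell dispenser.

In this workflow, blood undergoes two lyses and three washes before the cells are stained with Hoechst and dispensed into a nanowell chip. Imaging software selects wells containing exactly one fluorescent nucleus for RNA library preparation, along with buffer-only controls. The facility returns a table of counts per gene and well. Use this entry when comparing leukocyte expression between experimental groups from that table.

One nucleus does not guarantee one cell. Nuclear imaging overlooks surviving red cells and reticulocytes, whose mRNA is mostly globin, and the leukocyte beside them supplies enough genes to pass quality control. Plan for a large minority of wells to be affected. Two-fifths is only a provisional guide, so establish the rate on this instrument.

1. Score all wells, because ordinary filters miss the problem. Take the mean of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Also divide globin counts by total counts to see how much depth was lost.
2. View histograms of the score and individual genes to identify the source. Distinct peaks above zero, shared across the genes, point to co-dispensed cells. A uniform level that also appears in cell-free controls points to ambient RNA.
3. Place tier boundaries in this run's valleys, because peak positions vary with depth and scaling. Keep a continuous score when there are no valleys. Treat tiers as labels, since either red-cell number or maturity could produce them.
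4. Preserve wells with unambiguous leukocyte markers and adequate non-globin counts. They still hold usable profiles, and there may be too many to discard as outliers.
5. Always enter tier as a covariate in tests of differential expression and detected gene number. This step matters most, because globin displaces other reads and a difference in carryover can otherwise look biological.
6. Break down tiers by animal, chip and condition to uncover confounding. Verify that clusters do not mirror tiers and that key findings hold in wells without globin, because adjustment is not guaranteed to remove the distortion.
7. Before a large project, consider a pilot that excludes Ter119-positive events upstream, because this marker reveals red cells that a DNA stain misses. Its benefit here is untested, so compare globin scores with and without exclusion.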